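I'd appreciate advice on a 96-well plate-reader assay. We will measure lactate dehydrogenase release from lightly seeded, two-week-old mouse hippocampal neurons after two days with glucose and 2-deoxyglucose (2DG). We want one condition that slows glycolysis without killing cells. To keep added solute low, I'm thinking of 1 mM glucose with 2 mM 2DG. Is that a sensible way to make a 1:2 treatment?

Use 10 mM glucose with 20 mM 2DG instead. These neurons tolerate that pair, but die increasingly as both sugars are reduced at the same ratio. Evidence is limited, so no threshold is known. Testing low glucose alone won't reliably warn you.

Account for the solute with a control containing 10 mM glucose and 20 mM mannitol, and include normal medium. Back up enzyme release with propidium iodide/Hoechst counts through 96 hours. Keep 10/20 mM if survival matches both controls and its two-hour NADH/NAD+ ratio is below that of the mannitol wells.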